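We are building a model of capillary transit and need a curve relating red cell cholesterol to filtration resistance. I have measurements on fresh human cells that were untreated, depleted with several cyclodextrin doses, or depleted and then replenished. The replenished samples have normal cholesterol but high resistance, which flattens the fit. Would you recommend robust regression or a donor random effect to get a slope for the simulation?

First establish whether the replenished samples belong on that curve. Pooling assumes that equal cholesterol means an equivalent membrane, but replenishment can leave the cholesterol-rich domains of the rim missing. Neither statistical option repairs that.

Repeat the preparations with an imaging aliquot beside each filtration. Incubate living cells with 0.55 µM mCherry-D4, a cholesterol probe, for 25 minutes at 20 °C. After washing, give them four minutes to attach to poly-L-lysine and four to spread in fresh medium, then image straight away on a confocal. Record domains per face and the fraction at the rim, confirming positions on unspread cells. Brightness will not do, because the probe also binds without domains.

Fix tolerances from untreated replicates in advance. If replenished cells miss them, model those cells as a separate state and fit the untreated and depleted series with a donor effect. That slope describes depletion, which changes amount and organization together, so it cannot isolate either cause. Repeat at 37 °C before simulating circulation, because domains are fewer there and the limited evidence comes from room temperature.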